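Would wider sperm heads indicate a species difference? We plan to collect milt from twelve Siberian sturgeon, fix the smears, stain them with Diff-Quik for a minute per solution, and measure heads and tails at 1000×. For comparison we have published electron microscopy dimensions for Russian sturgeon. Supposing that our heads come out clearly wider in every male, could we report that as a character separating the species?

Best answer: Your two sets of cells would differ in preparation as well as in species. A treatment that makes a cell visible can also change its dimensions, and if it does so on every slide, the error will look like a reproducible biological trait.

Here the treatment is Diff-Quik, and any enlargement would push your result in exactly the direction you describe. Agreement among twelve males wouldn't help, since all would have had the same stain. You could end up publishing a staining effect as a taxonomic character.

For Siberian sturgeon this is only a suspicion, but in Russian sturgeon Diff-Quik does swell heads despite fixation, for unknown reasons. Your timing gives marked swelling and faint tails in that species, while five-second dips spare the head and leave the tail barely visible. Plain eosin also swells heads.

Try Spermac, which shows both parts in Russian sturgeon at dimensions close to electron microscopy values. Fix for 5 minutes in the kit's fixative, dry for 15 minutes at 37 °C, and give 1 minute each in A, B and C, washing in tap water after each. First check that stained heads match unstained ones from the same Siberian males. If they do, compare the species using Spermac for both.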